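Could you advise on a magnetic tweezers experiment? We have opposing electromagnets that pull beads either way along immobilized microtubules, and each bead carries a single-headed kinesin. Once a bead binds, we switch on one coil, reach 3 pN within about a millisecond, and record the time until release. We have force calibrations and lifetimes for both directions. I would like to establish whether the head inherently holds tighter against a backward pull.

First, repeat the measurement on the same protein batch with the current programmed to raise force gradually, at about 5–6 pN/s. Your switch delivers thousands of piconewtons per second, and a bond loaded that abruptly may break differently afterward. Matching the final forces therefore does not ensure that a directional difference belongs to kinesin itself.

Start every pull from zero load, record the force at release, and fit the preceding 200 ms of calibrated force to obtain the loading rate r(F). For each direction, compute the release rate k(F) = r(F)p(F)/S(F), where p is the probability density of rupture forces and S is the fraction still bound. Bootstrap the intervals, then compare k at 3 pN with the reciprocal of your mean lifetime.

If both directions agree, your switched data remain usable. Otherwise, describe the asymmetry as protocol dependent and vary the coil's rise time. The evidence for this effect comes from one dynein fragment in an optical trap, and no safe loading speed is established, so your own comparison has to decide.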